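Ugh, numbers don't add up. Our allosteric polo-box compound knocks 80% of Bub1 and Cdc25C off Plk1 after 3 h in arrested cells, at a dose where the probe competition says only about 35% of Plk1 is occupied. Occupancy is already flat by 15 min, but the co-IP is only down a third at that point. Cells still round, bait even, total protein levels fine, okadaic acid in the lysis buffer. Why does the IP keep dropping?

Most likely the partners are losing their docking phosphates inside the cells. Cdk1 primes Bub1 and probably Cdc25C, and Plk1 helps keep Cdk1 active, so inhibiting Plk1 may erode both sites even during arrest. This may not hold in every system, so check it in yours. Displacement also exposes the sites to phosphatases. A dephosphorylated partner can't bind even drug-free Plk1, and okadaic acid only preserves what remains at lysis. Your 15 min numbers actually agree: 35% occupied, a third lost.

The next possibility is that the arrest is weakening, since round cells can already be losing cyclin B. Less likely, the compound slowly inactivates Plk1 in a way the probe misses, or hits something else.

I'd run 0, 15, 60 and 180 min with time-matched vehicle. Immunoprecipitate the partners and overlay the blot with recombinant polo-box domain without compound, including a lambda phosphatase control. Falling binding per unit partner shows that the partner itself has changed. Phospho-specific antibodies or targeted MS for Bub1 T609 and Cdc25C T130 would confirm the sites.

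Blot the same inputs for partner mobility shifts, cyclin B1 and phospho-CDK substrates. If cyclin B1 falls too, repeat with 10 to 20 µM MG132 in both arms, which should remove the extra drop if slippage is responsible. If the overlay holds steady, test whether Plk1 from treated cells still binds a docking phosphopeptide on beads, since a progressive loss there puts the change in Plk1. An inactive analog checks specificity. Also try a compound-resistant bait that still binds phosphopeptide, expressed alongside endogenous Plk1: any loss from it is indirect or off-target.

For comparing occupancy with displacement, measure phosphorylated PBIP1/CENP-U per unit bait, since Plk1 primes it directly. Check that its slow-migrating form holds in the input, because self-priming can fall too. For Bub1 and Cdc25C, use 15 min, or add compound to untreated mitotic lysate with phosphatases blocked. Report the 3 h value separately as the cumulative cellular effect, because it overstates direct potency.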